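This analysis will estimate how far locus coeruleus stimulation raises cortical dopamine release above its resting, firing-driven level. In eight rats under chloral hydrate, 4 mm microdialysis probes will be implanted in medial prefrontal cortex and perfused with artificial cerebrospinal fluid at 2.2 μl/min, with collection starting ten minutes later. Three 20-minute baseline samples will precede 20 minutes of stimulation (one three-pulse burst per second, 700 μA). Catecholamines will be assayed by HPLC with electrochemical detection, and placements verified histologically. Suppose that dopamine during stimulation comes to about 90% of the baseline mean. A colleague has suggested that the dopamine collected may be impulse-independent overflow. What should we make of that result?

The probe does more than sample. Inserting 4 mm of membrane tears terminals and vessels, spilling stored dopamine and disturbing local release and uptake. This overflow is largely independent of firing and subsides over roughly one to several hours. Here the baseline spans 10 to 70 minutes after insertion and stimulation spans 70 to 90, so the colleague's concern applies directly.

The effect need not be large to matter, and resting cortical dopamine is low. As an illustration, baselines of 150, 90 and 60 average 100. If the next unstimulated sample would have been 50, an observed 90 represents an 80% rise, although it reads as a 10% fall. A truly unresponsive signal could also give 90.

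The other materials are lesser concerns. The perfusate should support exocytosis provided it contains physiological calcium, and its steady removal of dopamine adds to the early settling. Chloral hydrate may alter firing, but is present throughout and mainly limits the conclusion to anaesthetised animals. HPLC and histology confirm identity and position, but cannot establish how the dopamine was released.

The 90% figure therefore shows neither inhibition nor absence of an effect. The baseline is probably inflated by declining injury overflow, and the rise above firing-driven release cannot be recovered from it. The individual baselines should be inspected for that decline, and the experiment run after several hours of equilibration, or preferably about a day after implantation, with three consecutive samples agreeing within roughly 10 to 15%. Unstimulated controls would reveal residual drift, and tetrodotoxin through the probe should remove most of the baseline if it is impulse-dependent.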